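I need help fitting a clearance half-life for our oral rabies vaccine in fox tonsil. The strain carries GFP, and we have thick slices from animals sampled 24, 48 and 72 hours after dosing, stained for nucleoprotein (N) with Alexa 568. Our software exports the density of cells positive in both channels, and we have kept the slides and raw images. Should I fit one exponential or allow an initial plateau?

In fox tonsils, GFP and N mark the same cells at 24 hours, but from 48 hours some cells rich in N show no GFP fluorescence. N probably persists in inclusions while soluble GFP disappears faster. Your export could thus yield a half-life even if no infected cells were removed. Recount before choosing a curve.

1. Survey the slides for foci using N alone.
2. Set a cytoplasmic N threshold from unvaccinated tissue and secondary-only controls, and count all nucleated cells above it.
3. Divide by surveyed volume, including empty regions, to obtain density D for each animal.
4. Then measure f, the fraction of those cells without GFP. Your old rule recovers only D × (1 − f). There is no established value of f to borrow.

If D falls, fit ln D = a − kt and calculate the half-life as ln(2)/k. Three sampling times will say little about a plateau. If only the green counts fall, suspect reporter loss. Describe any half-life as that of antigen-positive cells, since N can outlast productive infection.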